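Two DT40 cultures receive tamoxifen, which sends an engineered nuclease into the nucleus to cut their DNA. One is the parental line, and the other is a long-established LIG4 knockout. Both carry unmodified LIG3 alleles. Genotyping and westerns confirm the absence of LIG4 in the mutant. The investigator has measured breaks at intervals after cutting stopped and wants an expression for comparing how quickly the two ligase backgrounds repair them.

A western band measures antibody binding, which need not track catalysis while an enzyme is being depleted. The appropriate analysis follows from asking whether depletion is under way.

Write the band signal as B = k(A + I) + C, where A is active enzyme, I is inactive enzyme, C is cross-reaction, and k is a scale factor. After conditional LIG3 deletion in DT40, A collapses within two to three days while B persists, possibly through I or C. Timing must then rest on whole-cell extract plasmid joining, which mostly measures LIG3 although LIG1 and LIG4 work in living cells. Evidence across laboratories is mixed, so that case calls for checking both signals daily.

Here, tamoxifen only controls the nuclease. LIG3 is intact, and for LIG4 in the established knockout, A = I = 0 throughout. The genotype and blot can therefore be read at face value.

Let D(t) be the break signal at time t after cutting stops, and let U be the uncut background. Subtracting background and dividing by initial damage gives the unrepaired fraction, F(t) = [D(t) − U]/[D(0) − U]. Compare these curves as usual.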